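If I nail down the wrong part of a model, the loose parts move to cover for it. Two things I've been reading seem to illustrate this.

In NMR of fats, giving each crystal form a single decay curve can produce a substantial fraction of a form that isn't there. Probably one curve is too simple for the real crystals, and its neighbour mops up the remainder.

In neutron scattering, treating an oil-water interface as one blurred step can exaggerate its area when sugar surfactants are present. Their headgroups probably make an unmodelled layer. The curve may still look excellent, so agreement offers little protection.

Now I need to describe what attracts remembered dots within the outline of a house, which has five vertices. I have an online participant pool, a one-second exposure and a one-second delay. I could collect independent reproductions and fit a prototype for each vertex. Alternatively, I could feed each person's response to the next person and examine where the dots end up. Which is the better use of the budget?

One prototype per vertex is my version of one curve per crystal, or one step per interface. If the roofline holds an extended attractor, nearby prototypes will have to account for it. I would lose that region and misplace the others. The fat analysis can be improved with richer curves, but I also have a weak signal, so merely adding prototypes is a poor repair.

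I'll take the second route, because a prototype fit can undercount even with its points on the corners. I need about 500 uniformly seeded chains, running through roughly 20 people each, with more if the distribution hasn't levelled off. I'll estimate the density with kernels 0.025 of image size wide and expect uneven, elongated concentrations near edges and vertices. Only peaks robust to halving the chains and changing that width get counted, and the number will be reported as conditional on exposure and smoothing.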